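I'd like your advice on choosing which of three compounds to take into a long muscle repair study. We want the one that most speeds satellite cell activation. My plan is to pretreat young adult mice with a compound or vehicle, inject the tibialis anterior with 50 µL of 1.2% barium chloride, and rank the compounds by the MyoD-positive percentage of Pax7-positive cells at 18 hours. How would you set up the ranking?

Change the injury before ranking anything. Your injection leaves far fewer detectable satellite cells at 18 hours than 10 µL does, so you would be choosing a compound from its effect on a heavily depleted population. The early loss is easily missed because both volumes give similar proliferation by day four.

Give every injured group 10 µL of 1.2% barium chloride in sterile demineralised water, and add uninjured controls. Plan your sampling around roughly half the normal cell count.

Take sections from several levels and rank on damaged regions, keeping a separate tally for spared patches. Cells in those patches may be inactive, so uneven coverage could pass for a drug effect. Try correcting poor coverage through needle placement first.

Put absolute counts next to each MyoD percentage. The percentage describes only remaining cells, and it could rise simply because inactive ones disappeared. Favour the compound that increases activation without lowering the count relative to vehicle.

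Use 10 µL to make that choice, then return to 50 µL for a one-month repair study needing widespread damage.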